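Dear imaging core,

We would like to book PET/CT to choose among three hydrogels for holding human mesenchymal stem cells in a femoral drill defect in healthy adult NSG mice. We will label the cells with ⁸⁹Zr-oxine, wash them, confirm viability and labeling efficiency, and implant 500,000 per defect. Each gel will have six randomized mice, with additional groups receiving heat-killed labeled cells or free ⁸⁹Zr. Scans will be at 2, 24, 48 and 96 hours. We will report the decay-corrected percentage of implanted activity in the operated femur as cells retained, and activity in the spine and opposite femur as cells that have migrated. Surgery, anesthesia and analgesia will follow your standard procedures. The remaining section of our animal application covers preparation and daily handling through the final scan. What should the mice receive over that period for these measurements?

The femur and spine are what make me pause. Zirconium oxine tracking is easiest to interpret when cells go to soft tissue, because label that escapes from dying or leaking cells ends up largely in bone and can be recognized there. Here, bone is the readout. Released zirconium could bind the freshly exposed mineral around the drill hole and look like retention, or circulate to the spine and opposite femur and look like migration. A gel that kills cells could even score well.

Washing removes the initial free label, and the viability check shows that the cells start healthy, but neither prevents release over four days. Rejection should be minor in NSG mice, although cells can still die in a poorly supplied defect. The heat-killed and free zirconium groups will show where released label goes, but I cannot simply subtract them, since each gel may release a different amount at a different time. Fasting and similar preparations for glucose imaging have no bearing on this tracer.

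So I want to catch the zirconium before it reaches mineral. Deferoxamine binds it tightly, and the complex clears quickly in urine, while label bound to proteins inside intact cells should be largely unaffected. The drug itself clears quickly and is unlikely to retrieve much zirconium already fixed in bone, so it needs to be present from the outset and throughout. It also chelates iron and can alter hypoxia signaling in these cells, which argues for a modest dose, identical across groups. I am fairly confident it will reduce the distant skeletal signal, and less sure it will capture everything released right beside cut bone.

I would write in continuous deferoxamine for every group, delivered by a primed subcutaneous osmotic pump placed away from the femurs and spine, running from before cell implantation through the 96-hour scan, with normal food and water and the dose agreed with our veterinarian. Run the heat-killed and free zirconium groups first, to confirm that this dose clears the signal from the defect and skeleton. Change the bedding daily as radioactive waste, so that excreted label does not contaminate the fur over the legs.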